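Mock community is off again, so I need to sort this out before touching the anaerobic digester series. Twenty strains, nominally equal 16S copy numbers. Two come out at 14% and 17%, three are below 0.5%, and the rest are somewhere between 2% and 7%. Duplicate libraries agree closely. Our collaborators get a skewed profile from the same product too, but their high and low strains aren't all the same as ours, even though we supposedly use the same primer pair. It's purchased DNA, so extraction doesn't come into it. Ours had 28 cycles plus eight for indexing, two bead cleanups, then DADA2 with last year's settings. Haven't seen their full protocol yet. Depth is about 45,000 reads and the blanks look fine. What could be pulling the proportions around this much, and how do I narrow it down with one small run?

Primer mismatch is my best bet for the three low strains, with general PCR bias behind the rest. Agreeing duplicates mean the skew is systematic.

- Primers sharing a name can differ in degenerate bases. Compare both labs' ordered sequences against the strains, especially near the 3′ end, and add variants to cover mismatches.
- Polymerase, annealing temperature and cycle number all shift proportions. Proofreading enzymes often rescue strains by removing 3′ primer mismatches. Plain Taq can't, and a 3′ phosphorothioate bond can block the editing, so ask what your collaborators use. If the low strains are GC rich, lengthen denaturation or change enzyme.
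- Old DADA2 settings may discard longer amplicons at merging. Check primer removal, leave at least 20 bases of overlap, and sum all variants from each strain.

Before sequencing, map your raw reads to the references. If the missing strains reappear, fix the pipeline. Put your collaborators' reads through it too, and check the lot's measured composition.

Then run six conditions in duplicate: your current protocol, 20 cycles, annealing 5°C lower, longer denaturation, another polymerase, and fresh primers covering any mismatches. If you use Taq, test a proofreader with unprotected primers, though rescue isn't guaranteed. Keep input at about 1 ng and indexing constant. Rescue by cooler annealing or new primers points to mismatch, by denaturation to GC bias, by enzyme to either, and by fewer cycles to overamplification.

If nothing helps, check the stock by strain-specific qPCR or shotgun sequencing. Once most strains are within about twofold of 5%, lock the protocol and start the digesters, with the mock on every run.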